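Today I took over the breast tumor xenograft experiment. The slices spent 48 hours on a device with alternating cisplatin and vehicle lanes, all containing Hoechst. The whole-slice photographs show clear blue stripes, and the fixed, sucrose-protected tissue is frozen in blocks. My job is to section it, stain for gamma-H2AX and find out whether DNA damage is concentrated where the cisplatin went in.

My first instinct is to stain everything and collect both channels together. But that trusts Hoechst to stay put in buffer. It can hold its pattern all the way through the cryostat and still spread to every nucleus when I wet the section, presumably as leftover dye reaches permeable cells. I could end up with uniform blue. Dropping DAPI wouldn't help, and a snapshot in PBS may already be too late. I need the stripes on file while the sections are dry.

I'll cut across the lanes and keep the sections in order, so a dry neighbor can stand in for anything wetted by accident. Cold slides collect condensation, so mine will warm in a closed tub with desiccant before air-drying in a dark drawer.

Then I'll tile each bare section, with no buffer, mountant or coverslip, getting both Hoechst and the outline. This is my checkpoint. I want to see the labeled delivery face and bands that fit the device spacing and the photographs before I open the PBS. I'll also wet a spare and image it again, since the spreading is a qualitative finding and I don't know its speed or cause for certain.

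After that I can stain the same sections for gamma-H2AX and counterstain freely. I'll line up the images on tears, holes and edges. Lining up damage with stripes would assume my conclusion.

Lane centers get marked on the dry image and copied across. Each gets a strip of the same width and depth, and my alignment error has to be small beside that width. I'll compare gamma-H2AX area divided by tissue area between cisplatin and vehicle strips.

Could cisplatin have reached the gaps, or even the controls? I can't rule it out. I'll request an isolated lane at the top dose and measure how far the damage extends.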